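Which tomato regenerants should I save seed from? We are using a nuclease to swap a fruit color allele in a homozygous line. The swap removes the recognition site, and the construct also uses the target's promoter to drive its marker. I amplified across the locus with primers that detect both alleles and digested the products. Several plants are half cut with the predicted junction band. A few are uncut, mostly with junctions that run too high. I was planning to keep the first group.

**Best answer:** Calling the first group heterozygotes would overcount heritable swaps, and you would discard your best prospects. With that promoter on board, donor copies can recombine into a real junction and integrate anywhere. Changes that never reach the germline can also give half digestion.

Save the uncut, junction-positive plants first, high bands included. Losing both sites probably reflects strong, early nuclease activity. A long junction can be donor within donor, but it can also be a targeted event repaired by end joining on that side.

Check your primers against the entire construct, and make sure starting-line DNA digests completely. Give half-cut plants any leftover space. Self each candidate and test about twelve seedlings, or more for suspected chimeras. Look for those that lack the original allele, retain the junction and yield only a donor-derived spanning product. Then verify both ends by blot and long-range PCR.

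This ranking has slender support and may not carry over to tomato. End joining alone also produces resistance, so let the seedlings decide.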